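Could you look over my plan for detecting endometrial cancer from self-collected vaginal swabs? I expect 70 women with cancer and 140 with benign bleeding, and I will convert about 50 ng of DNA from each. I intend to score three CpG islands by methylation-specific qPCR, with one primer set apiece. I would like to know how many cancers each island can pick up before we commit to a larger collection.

Add a second assay to each island for this first collection. In low-input urine DNA tested for prostate cancer, assays on different regions and strands of one island often detect different patients, so one primer set understates what the island can find. Combining them raises sensitivity there, usually at a smaller cost in specificity. For swabs at 50 ng, treat the overlap as unknown and measure it.

Place the new assay on the opposite strand in another region, keeping its amplicon under 200 bp. Run both on all 210 women. Call an island positive when either amplifies, keep the stronger signal, and count the island once.

Then take the more sensitive assay as your baseline. Divide the number of cancers found only by its partner by 70 to get the sensitivity gained. Divide the number of benign samples positive only with the partner by 140 to get the specificity lost. Carry both assays into the larger collection wherever the added cancers justify those false positives, and use the better one alone for the other islands.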